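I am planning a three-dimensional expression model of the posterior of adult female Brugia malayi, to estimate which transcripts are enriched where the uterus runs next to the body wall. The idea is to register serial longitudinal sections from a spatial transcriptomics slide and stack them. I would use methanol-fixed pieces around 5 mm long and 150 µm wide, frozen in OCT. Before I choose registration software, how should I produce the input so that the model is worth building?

A worm 150 µm wide supplies fewer than 20 longitudinal sections at 8 µm, so every broken or missing one removes a real share of your model. Registration software cannot recover RNA from tissue that never reached the slide.

The most useful thing you can do is re-embed each frozen piece onto flattened OCT before cutting. In these fixed worms, that makes multiple intact longitudinal sections easier to get. The basis is working experience at the cryostat, with no counted yields behind it. Simply squaring the original block to the blade can give usable data, but complete sections can be elusive, probably because a small tilt carries the worm out of the plane.

Here is the full sequence.

1. Wash the worms three times in PBS and fix them in 100% methanol at -20 °C for 5 minutes.
2. Stain briefly with hematoxylin so that you can see them in the block.
3. Cut a piece about 5 mm long, cover it with OCT in a mold, freeze it immediately and store it at -80 °C.
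4. Before sectioning, re-embed it onto flattened OCT on the chuck. These transfer details are untested, but I would start by shaving the bed flat with the blade and leaving the head angle and chuck rotation untouched. Trim the old OCT from the piece, lay it down, cover it and freeze it.
5. Cut at 8 µm and place the sections so that their OCT does not overlap.
6. Record the cutting order and any lost sections, so that each slice receives its correct depth.

You may worry about thawing during the transfer, but the RNA integrity number stays about the same in this material. Spatial expression profiles are also similar, albeit from very few animals.

Re-embed all the pieces intended for the model, and register the series with the longest run of intact sections first.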